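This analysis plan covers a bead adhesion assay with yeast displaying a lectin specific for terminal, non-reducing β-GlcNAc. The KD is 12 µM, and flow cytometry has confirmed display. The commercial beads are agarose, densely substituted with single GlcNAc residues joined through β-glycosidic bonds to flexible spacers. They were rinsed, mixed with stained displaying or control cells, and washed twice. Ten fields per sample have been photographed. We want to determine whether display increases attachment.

Such a lectin can give a false negative on chitin beads, where long chains apparently leave too few reachable ends for multivalent attachment. That case calls for partial chitinase digestion alongside an untreated comparison. Here, each coupled sugar is already a terminal residue exposed on a spacer, so rinsed beads are suitable and the standard analysis applies.

We will calculate attached/(attached + free) for each sample and compare the strains, noting that the fraction omits cells lost during washing. Clumping between cells will not count as attachment. A higher fraction in displaying yeast will indicate display-dependent adhesion.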